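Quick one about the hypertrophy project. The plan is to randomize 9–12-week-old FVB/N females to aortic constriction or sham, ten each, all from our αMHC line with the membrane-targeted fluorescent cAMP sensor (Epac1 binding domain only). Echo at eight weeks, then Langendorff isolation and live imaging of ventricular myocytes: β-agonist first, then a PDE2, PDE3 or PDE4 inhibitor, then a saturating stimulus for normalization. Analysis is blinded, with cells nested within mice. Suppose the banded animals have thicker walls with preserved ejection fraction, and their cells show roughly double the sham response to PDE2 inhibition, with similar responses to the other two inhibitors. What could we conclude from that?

Let's start with what we measure. The sensor reports cAMP near the membrane, and the rise after an inhibitor tells us how strongly that enzyme was holding local cAMP down during β-stimulation. Thicker walls with preserved ejection fraction place us in compensated hypertrophy.

We might worry that lifelong expression of a cAMP-binding protein buffers the signal or remodels the heart, making even our shams abnormal. But this is only the binding domain, so it lacks Epac's exchange activity, and its micromolar affinity and the continual synthesis of cAMP should limit buffering mostly to modest effects on kinetics. Both groups also carry it. To manufacture our result, it would have to interact with banding so as to double the PDE2 response while sparing the other two. That's unlikely, and the sham echoes would reveal any gross cardiac abnormality.

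We should also ask whether the groups start from different points when the inhibitor goes on. Banding can blunt β-adrenergic signalling, leaving more room on the sensor's curve, and PDE2, with its relatively high Km, contributes more when cAMP is high. However, it would take a substantial shift to give a twofold difference, and we'd expect that to disturb the PDE3 and PDE4 responses too. Their similarity argues against it, and our traces already give us the agonist plateau relative to the maximum to confirm this.

So we can conclude that, in these females, compensated pressure-overload hypertrophy increases PDE2's functional contribution to controlling submembrane cAMP during β-adrenergic stimulation, with no detectable change for PDE3 or PDE4. We shouldn't translate that into twice as much PDE2 protein, because relocation or greater activation by cGMP could give the same response. Whether the change is confined to the membrane would need a cytosolic sensor, and whether it protects or harms the heart would need a PDE2 intervention.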